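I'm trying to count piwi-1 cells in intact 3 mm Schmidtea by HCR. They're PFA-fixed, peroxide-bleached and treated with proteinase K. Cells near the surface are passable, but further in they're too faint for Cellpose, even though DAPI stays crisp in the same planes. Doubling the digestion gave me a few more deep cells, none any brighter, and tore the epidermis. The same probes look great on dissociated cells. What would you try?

I'd replace proteinase K with DEEP-Clear S1 (THEED, Triton X-100 and urea) for 30 minutes at 37 °C after bleaching, then wash in 5× SSCT. Crisp DAPI argues against an optical problem. Digestion mainly improves penetration, whereas S1 also brightens cells, possibly by loosening fixed tissue.

Use 10 nM probe for two hours at 37 °C, then wash four times for 30 minutes at room temperature for more signal. That's less stringent, so include irradiated and no-probe controls. Amplify overnight with 60 nM Alexa 647 hairpins, away from the worst autofluorescence. Add probe pairs if the transcript has room.

If still faint, halve a few fixed worms before hybridizing, leaving some unbleached. A bright cut rim means access is still limiting, so try nitric acid/formic acid (NAFA) fixation. If only unbleached cut faces are bright, shorten the bleach to spare the RNA. If everything stays dim, use a riboprobe with tyramide amplification.

For counting, segment the DAPI nuclei and score the piwi-1 signal around each, checking against manual counts in single deep planes.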